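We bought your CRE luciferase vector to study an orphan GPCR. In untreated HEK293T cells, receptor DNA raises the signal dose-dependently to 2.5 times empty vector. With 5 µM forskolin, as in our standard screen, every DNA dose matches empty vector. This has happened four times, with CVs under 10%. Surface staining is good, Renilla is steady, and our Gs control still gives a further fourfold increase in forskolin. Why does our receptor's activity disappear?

My first suspicion is that your receptor activates both Gs and Gi. CRE reports their net effect: low background cyclase activity favours seeing Gs, and high activity favours Gi. In between, they can cancel at every DNA dose, since more receptor drives both. Your Gs control shows that the reporter has headroom, and the staining and Renilla argue against poor expression or toxicity, but none of these excludes cancellation.

Your data don't prove it yet, so I'd separate three possibilities:

1. Gs and Gi are cancelling. Repeat the DNA titration with 0, 5 and 50 µM forskolin for four to six hours, keeping total DNA constant. A fall below empty vector at 50 µM suggests dual coupling. Also test 5 µM after overnight pertussis toxin at 100 ng/ml, with a known Gi receptor as a control. Blocking Gi should restore the dose-dependent increase.

2. Forskolin's much larger signal hides modest Gs activity. For illustration, if empty vector gives 1 unit and your receptor 2.5, while forskolin adds 50, you are comparing 51 with 52.5, well within your CVs. Pertussis toxin would then leave the curve flat. Include 0.05, 0.15, 0.5 and 1.5 µM forskolin too. Gs and forskolin often cooperate at adenylyl cyclase, so a low dose may widen the absolute difference from empty vector.

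3. The receptor may activate CRE through calcium or ERK. Run an NFAT reporter alongside, and test 1 µM YM-254890 for Gq or 10 µM U0126 for the ERK pathway. Add inhibitors a few hours after transfection, before luciferase accumulates. If either removes the rise, an NFAT or SRE reporter may suit this receptor better.

You can run all three tests together, with matched empty-vector wells for each treatment. Before calling the receptor Gs-coupled, measure cAMP directly after 30 minutes in 0.5 mM IBMX without forskolin. If that change is too small to resolve, loss of the rise in Gs-knockout cells, with rescue by Gs, would settle it. Suppression emerging in those cells would support Gi, though their forskolin response can be much smaller.

Add untreated and high-forskolin wells to your standard screen, since 5 µM alone would score this receptor inactive.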